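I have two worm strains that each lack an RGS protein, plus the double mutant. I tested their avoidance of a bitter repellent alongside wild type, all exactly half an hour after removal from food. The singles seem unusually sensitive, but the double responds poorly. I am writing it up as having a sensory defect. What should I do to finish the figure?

Check first whether the double simply needs longer off food. RGS mutants can switch from looking defective to looking hypersensitive at different times, so even identical waits can give the wrong direction. With quinine, expect roughly 30 minutes for rgs-2 or rgs-3 alone and 45 to 60 for the double, though evidence is limited.

Test fresh animals of every genotype, including wild type, at 10, 30, 45 and 60 minutes with buffer, dilute and strong repellent. Plot mutant minus same-time wild-type response, extend any rising curve, and make those curves your figure.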